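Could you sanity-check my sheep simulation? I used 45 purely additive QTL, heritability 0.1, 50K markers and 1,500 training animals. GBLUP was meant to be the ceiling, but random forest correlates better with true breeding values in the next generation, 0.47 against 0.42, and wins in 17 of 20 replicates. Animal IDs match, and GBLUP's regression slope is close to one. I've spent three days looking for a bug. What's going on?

There's probably no bug, because GBLUP isn't the ceiling for this architecture. It spreads variance equally over 50K markers, whereas your signal sits at 45 loci, a handful of which probably carry much of it. A forest can concentrate on markers near the largest QTL, so it can win without any epistasis. With so few QTL, a small training set and low heritability tend to favour that advantage. Your slope near one shows that GBLUP is well calibrated, which doesn't make it the most accurate method, and 17 wins in 20 is unlikely to be luck.

The quickest check is to fit BayesB or BayesC on the same replicates. In BGLR, start with about 20,000 iterations, 5,000 burn-in and a prior inclusion probability near 0.01 or below. I'd expect it to match or beat the forest. For a practical ceiling, run GBLUP with G built from the 45 true QTL alone.

Then rerun with 100 and with 1,000 or more QTL at the same heritability. The forest's accuracy should fall while GBLUP's barely moves. The lead may be gone by 100, depending on your linkage disequilibrium and effect distribution. If the forest still wins at 1,000, check that true breeding values or validation records aren't entering its training or tuning, and that GBLUP's variance components are sensible.

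Also look at how you drew the effects and whether the QTL are on the marker panel. Gamma-distributed effects can put much of the variance in a few loci, and including causal variants favours methods that select markers. Both are legitimate choices, but report them with the result.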